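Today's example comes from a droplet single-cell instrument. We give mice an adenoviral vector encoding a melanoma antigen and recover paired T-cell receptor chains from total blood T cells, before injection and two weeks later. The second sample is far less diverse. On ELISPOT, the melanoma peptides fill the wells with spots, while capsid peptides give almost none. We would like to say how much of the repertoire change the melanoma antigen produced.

What would the same particles do with no insert? They might narrow the repertoire just as much, possibly around tenfold. Your ELISPOT cannot exclude that, because it counts cells making one cytokine against the peptides you chose. The droplets capture T cells responding to anything, potentially including other particle proteins and producer-cell residues. Pairing the chains does not reveal their target.

So you also sequence mice given empty vector, with production, dose, route and timing matched. Subsample every library to the same cell count. From the clonotype frequencies p, calculate D = exp(−Σ p ln p), then log10(D_after/D_before) for each mouse. Only the change beyond that in controls counts toward the antigen.

If the groups fall together, the vaccine may still have worked. Add up the frequencies of clones above 1%, and look for V and J preferences recurring only in vaccinated mice. These can separate groups that diversity cannot, provided the gap stands out from variation between animals. That tenfold figure rests on thin evidence from another vector, so let your controls supply the number.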